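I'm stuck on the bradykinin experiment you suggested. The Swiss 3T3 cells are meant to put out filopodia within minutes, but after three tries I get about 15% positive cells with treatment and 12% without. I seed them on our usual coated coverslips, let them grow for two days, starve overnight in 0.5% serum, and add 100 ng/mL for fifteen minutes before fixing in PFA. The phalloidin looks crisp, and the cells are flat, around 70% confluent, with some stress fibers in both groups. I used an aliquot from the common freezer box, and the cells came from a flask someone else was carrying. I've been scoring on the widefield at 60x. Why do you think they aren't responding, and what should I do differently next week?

My best bet is that the cells aren't quiescent enough. Well-starved Swiss 3T3 cells have very few stress fibers, so yours probably retain Rho activity, which works against the response. Fifteen minutes may also be late, since the filopodia are transient and give way to ruffles. The other suspects are the communal peptide and the borrowed cells, as this line drifts with passage and overgrowth.

Next week, seed sparsely enough to leave plenty of free edges, rinse twice, and compare your usual starvation with 16 hours in serum-free medium. Dissolve fresh bradykinin and freeze single-use aliquots. Keep 100 ng/mL, but fix at 0, 2, 5, 10 and 15 minutes, with vehicle controls. Add it in a small volume without changing the medium, then fix in warm 4% PFA without washing first, because filopodia are fragile.

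The quickest diagnostic is to film a few cells by phase contrast at 37°C, every ten seconds before and after addition. That reveals the peak and distinguishes growing filopodia from retraction fibers, which look similar once fixed.

Include a coverslip given 5 to 10 ng/mL PDGF for ten minutes. If it ruffles but fresh bradykinin does nothing, suspect lost bradykinin responsiveness. If neither works after full starvation, the culture is more generally unresponsive. In either case, get low-passage, authenticated Swiss 3T3 cells before optimizing further.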